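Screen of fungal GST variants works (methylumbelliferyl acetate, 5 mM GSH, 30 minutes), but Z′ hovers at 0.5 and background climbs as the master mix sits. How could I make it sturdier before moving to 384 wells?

Take the ester out of the master mix. Glutathione attacks methylumbelliferyl acetate without any enzyme, so the mix accumulates product as it sits. Keep the ester in dry DMSO, dispense enzyme and fresh glutathione first, and start with ester. If you need an aqueous working dilution, make it just before use in weak buffer at about pH 5 to 6.

Next, slow the background in the wells. Compare 0.5, 1, 2 and 5 mM GSH at pH 6.5, 7 and 7.5, each with and without enzyme, and choose by Z′. I'd expect about 1 mM at pH 7 to do well, although variants with weak GSH binding may need more. Methylumbelliferone is dimmer at lower pH, so reset the gain and run matched standards. If you use Tris, switch to phosphate or HEPES.

Read slopes over 10 to 15 minutes instead of a single endpoint, which removes differences in starting fluorescence. If you must use an endpoint, match dispensing and reading times across the plate, and avoid an alkaline stop, which hydrolyses the remaining ester.

For 384 wells, start with 30 to 40 µL in black plates, include 0.01% Triton X-100, and spin out bubbles. Run interleaved parent enzyme and blank wells (empty-vector lysate if you screen lysates) on two or three days, aiming for Z′ consistently above 0.6 before committing the library.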